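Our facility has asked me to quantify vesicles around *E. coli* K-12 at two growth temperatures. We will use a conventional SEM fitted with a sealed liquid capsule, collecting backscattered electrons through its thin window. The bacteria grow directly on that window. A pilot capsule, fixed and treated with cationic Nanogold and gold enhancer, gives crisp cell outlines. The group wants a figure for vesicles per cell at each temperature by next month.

A quick tally would probably come out too low and could erase any temperature effect. Changing the holder does not put more metal on a tiny vesicle, and surface gold can leave it nearly invisible beside a bright cell.

I need contrast in the lipid. Following the gold, I will apply modified NCMIR staining under the hood, with washes between osmium/ferricyanide, thiocarbohydrazide, a second osmium, uranyl acetate and lead citrate. Since I am extrapolating to another species and instrument, I will first image purified vesicles in capsules with and without these stains.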